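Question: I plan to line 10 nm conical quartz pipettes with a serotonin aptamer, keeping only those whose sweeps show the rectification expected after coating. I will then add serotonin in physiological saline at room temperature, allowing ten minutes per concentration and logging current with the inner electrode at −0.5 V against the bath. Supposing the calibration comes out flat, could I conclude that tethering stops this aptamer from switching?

Best answer: Most people would blame a failed coating, but your acceptance sweeps already screen for that.

What catches my eye is that a null result would rest on just one side of a lopsided response curve. A reading reports the sum of everything that a change does. If two consequences pull opposite ways under your chosen conditions, a real change can sum to nothing.

Serotonin makes this aptamer layer expand. Spreading out its charge weakens rectification, which shrinks the large current at negative bias. The looser layer probably also lets ions move faster, which pushes that current back up. A working sensor can therefore give exactly your flat line, and you might abandon a good aptamer.

Read the low-current branch instead, since both consequences of expansion raise the current there. Save a full sweep at every concentration and plot fractional change near +0.5 V. Also calculate r = log10(|I(+V)|/|I(−V)|), which should start around −0.5 and become less negative with serotonin. Include a target-free baseline and concentrations well below the solution dissociation constant, because saturation can come early. If the positive-bias current climbs while a scrambled-sequence pipette stays steady, your tethered aptamer is responding, however flat the negative side looks.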